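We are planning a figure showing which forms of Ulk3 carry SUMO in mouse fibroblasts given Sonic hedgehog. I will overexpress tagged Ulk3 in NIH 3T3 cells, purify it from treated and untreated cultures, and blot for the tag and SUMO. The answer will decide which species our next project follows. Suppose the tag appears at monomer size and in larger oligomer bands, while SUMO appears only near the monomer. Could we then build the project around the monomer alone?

That blot would not justify dropping the oligomers. SDS-resistant Ulk3 oligomers hide their SUMO from antibodies, even after a denaturing gel. A clear tag band shows that they transferred, and SUMO signal near the monomer shows that the antibody works, but neither shows that SUMO is accessible within the assembly. You need to take the oligomers apart and probe their subunits.

1. Resolve purified Ulk3 from each culture condition by SDS-PAGE, and use the markers to cut out each oligomer band separately. If you dissociate the whole preparation, released and original monomers will run together, and you will lose track of which species carried the SUMO.
2. Electroelute the protein from each slice and concentrate it.
3. Incubate it for a prolonged period in 2× SDS loading buffer. Begin with 4 to 8 days at −18°C.
4. For each species, load equal aliquots of intact and incubated material in neighboring lanes, and probe for SUMO and the tag.
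5. Read the tag blot first. Proceed only if the intact sample runs as oligomer and the incubated sample as monomer.
6. Divide SUMO signal by tag signal in each lane. A higher value after dissociation means that the oligomer carried SUMO that its band failed to report. Use the released monomers to compare cultures with and without Sonic hedgehog.

Is this certain to work? You can rely on the fact that Ulk3 oligomers mask SUMO and that prolonged incubation in this buffer reveals it. The particular time and temperature come from the related fly kinase Fused, so for Ulk3 they are a first setting to try, with step 5 as your check. A sample that stays oligomeric and blank has not yet given you an answer.

Keep every oligomer among your candidates until you have probed its released monomers, and choose the project's focus from those results.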